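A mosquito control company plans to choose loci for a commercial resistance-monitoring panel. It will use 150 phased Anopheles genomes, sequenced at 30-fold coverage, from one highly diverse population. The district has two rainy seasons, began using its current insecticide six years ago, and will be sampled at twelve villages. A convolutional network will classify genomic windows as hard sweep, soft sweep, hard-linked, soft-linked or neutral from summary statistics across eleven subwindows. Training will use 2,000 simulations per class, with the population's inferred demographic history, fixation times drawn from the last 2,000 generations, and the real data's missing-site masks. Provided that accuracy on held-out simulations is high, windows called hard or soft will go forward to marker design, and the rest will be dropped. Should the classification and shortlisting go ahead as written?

I find little to worry about in the data. With 150 phased genomes at 30-fold coverage, the summary statistics should be sound. Demography and missing sites can both mimic sweeps, but training includes both, and twelve villages are no obvious problem if they represent one population.

The timing troubles me more. At roughly twelve generations a year, six years gives 6 × 12 = 72 generations of exposure. The simulated sweeps have all fixed, at times reaching back 2,000 generations, so with uniform sampling only 72/2,000 = 3.6% finish within the period of interest. None is still under way.

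Could the real alleles have fixed already? Some might, given strong selection on standing variation or earlier insecticides. But many could be at intermediate frequency, and those are exactly the ones a monitoring panel needs to track.

Would the network recognize them anyway? An incomplete sweep leaves long, common haplotypes alongside diverse unselected ones. It might be called soft, which would be harmless because soft calls go forward. However, its shallow diversity trough could also resemble the flank of a completed sweep, or neutrality, and then the causal window would be discarded, although different groups report mixed results on such mislabeling. High held-out accuracy cannot reassure me, since those simulations also contain only completed sweeps. The network could pass that test while favoring old, irrelevant sweeps over current resistance.

I would not go ahead as written. I would retrain with ongoing hard and soft sweeps and their linked classes, using recent onsets and a range of present frequencies, and let partial-sweep calls go forward. Before dropping any windows, I would check that the classifier recovers established resistance loci, such as Vgsc, Ace1 or the Cyp6 cluster, wherever resistance alleles are segregating in these genomes.

I expect this to retain useful loci that the original scheme would lose. I'm confident that the training mismatch matters, but unsure how many calls it will change.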